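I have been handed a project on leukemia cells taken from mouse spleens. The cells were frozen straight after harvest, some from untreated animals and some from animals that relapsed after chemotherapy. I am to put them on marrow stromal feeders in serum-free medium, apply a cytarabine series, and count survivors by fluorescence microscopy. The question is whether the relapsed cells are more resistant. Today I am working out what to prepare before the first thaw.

Most people would thaw into fresh medium and pipette straight onto the feeders. With human primary leukemia, that sometimes lifts the stroma into aggregates that software cannot separate. If it happened here, I could mistake bad counts for resistance.

I therefore need extra feeder dishes, started six days early. Once they are about 70% confluent, I will rinse with PBS and let them condition serum-free medium for the last three days. Washed feeders go into the assay plates, in fresh medium, a day before I thaw.

I will spin the conditioned medium and immediately take up both groups of cells in the undiluted supernatant. Each well keeps its medium and gently receives half as much again, leaving it one third conditioned. Cytarabine follows at 24 hours, and imaging comes 72 hours after that.

Support for this is thin, and I cannot assume it carries over to mice. I will try several spleens in both media and check that potencies agree where the layers hold. Any run with widespread holes or clumps gets repeated.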